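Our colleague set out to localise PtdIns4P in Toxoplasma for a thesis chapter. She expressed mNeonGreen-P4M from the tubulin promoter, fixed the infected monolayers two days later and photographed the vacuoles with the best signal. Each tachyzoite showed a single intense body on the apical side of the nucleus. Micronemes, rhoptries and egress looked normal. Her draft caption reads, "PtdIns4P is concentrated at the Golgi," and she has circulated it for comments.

Images like these often arise when an abundant, tight-binding probe stalls dense granule maturation, probably by sequestering PtdIns4P. Small cargo-filled vesicles collect near the Golgi, and the probe lights them up. Growth, egress, micronemes and rhoptries are spared, so her checks would miss it.

The decisive addition is GRA3 staining beside probe-free parasites. She should include non-binding P4M K568A and classify granules as dispersed, clustered or absent from the GRA3 channel, counting at least 50 vacuoles per group in each of three replicates. The mutant's lack of a spot cannot establish that the original was native.

She should then remap with single-domain GOLPH3, a weaker binder, bin by total fluorescence and retain levels where GRA3 matches the control. A TgSORTLR co-stain will help, since an induced body overlaps GRA3 closely and this trans-Golgi marker poorly. Any FAPP1 comparison must be imaged live because fixation disperses it. She should also note cell-cycle stage, as P4M moves to the Golgi early in division while the cargo stays clustered.

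To confirm, she can measure GRA3 secretion at fixed imaging settings:

Secreted fraction = [(I_membrane − I_parasite nucleus) × A_membrane] / [(I_whole vacuole − I_background) × A_whole vacuole].

Here I is mean intensity, A is area and the membrane is that of the vacuole. Affected parasites should secrete about half as much. Electron or super-resolution microscopy should show vesicles near 150 nm, against 250 nm for normal granules. If she makes a stable line, she should add an auxin degron and select clones with the probe suppressed. Clusters should form within hours of auxin withdrawal and clear a day after its return.

The caption should report Golgi and post-Golgi pools seen with undisturbed cargo, leave their relative sizes open and label any confirmed cluster as probe-induced. Whether such a cluster exaggerates a normal intermediate is unknown.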